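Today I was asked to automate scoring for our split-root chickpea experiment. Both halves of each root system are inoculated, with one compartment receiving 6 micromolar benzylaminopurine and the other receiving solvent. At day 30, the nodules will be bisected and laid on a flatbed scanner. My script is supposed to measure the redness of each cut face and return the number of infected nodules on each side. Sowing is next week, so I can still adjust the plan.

A scanner will make the same mistake as my eyes. Chickpea roots exposed to this cytokinin can produce pseudonodules whose centres are pink by harvest, with no rhizobia present. The script would credit those to the hormone side, perhaps concealing local inhibition. Adding outline or vascular position will not rescue it, since shape is only suggestive and both kinds can have peripheral bundles. My infection calls must come from stained cells, even for the reddest specimens.

I will sow three extra sets: uninoculated with hormone for a negative reference, inoculated with solvent for a positive reference, and uninoculated with solvent to watch for contamination.

At harvest, the scanner can help count all structures. I will draw a random sample from each compartment of each plant, embed it in 3% agarose, and take 100 micrometre vibratome slices through the centres. The stain is 0.05% toluidine blue, pH 4.4, timed to separate my references.

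Large central cells filled with dark purple will mean infected. Only smaller cells with unstained interiors across several slices will mean uninfected. Coloured walls count for nothing, and rotten material gets marked unscorable. The script can then calculate infected nodules as compartment total × infected fraction of that compartment's sample. The two sides must never share a fraction.

I will also culture about ten pseudonodules from separate plants, with true nodules as positive controls. They get five minutes in 1% sodium hypochlorite, a rinse, crushing, and plating on rhizobial medium at 28°C. Colonies could be other bacteria, so I must test whether they nodulate sterile-grown, hormone-free chickpeas.

Support for pink pseudonodules is only qualitative, and I have no error rate for inoculated, treated roots. Redness earns a place only if my references and sections show that it follows infection. The sections will not establish fixation.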